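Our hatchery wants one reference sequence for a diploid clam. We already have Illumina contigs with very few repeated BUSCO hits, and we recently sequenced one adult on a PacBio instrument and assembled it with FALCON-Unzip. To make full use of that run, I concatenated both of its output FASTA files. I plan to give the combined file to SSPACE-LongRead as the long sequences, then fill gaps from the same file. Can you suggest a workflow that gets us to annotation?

Change the guide first. Those two files contain primary contigs and their alternative haplotigs, so together they represent much of the clam twice. As with Supernova megabubbles output, scaffolding and filling from such a file can turn alleles into separate loci. Your clean Illumina contigs offer no guarantee, and many BUSCOs could become falsely duplicated. The amount is not established for your pipeline, so measure it as you go.

1. Keep only the primary contigs, giving you one pseudo-haplotype from one animal.

2. Inspect them, because divergent alleles often both end up labeled primary. Run BUSCO, map the PacBio reads back to look for half-depth contigs, and compare assembly length with a k-mer estimate from accurate reads of one clam. Leave out sequences shorter than 250 bp.

3. If there are surplus alleles, run Purge Haplotigs, setting cutoffs from the depth histogram. Repeat the inspection and make sure completeness has held.

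4. Scaffold and fill with this checked set. Record length and BUSCO duplication for both inputs and after each operation. A tool that only orders contigs should add no copies, but confirm that from its output.

5. Investigate any remaining excess. Classify BUSCOs as duplicated or single-copy in the scaffolds, then find their mean raw-read depths on the nonredundant primary set. Do this with and without mapping-quality-zero alignments. The duplicated class's median divided by the single-copy class's will be around one for artifacts and around two for real, collapsed duplicates. Add a one-sided Kolmogorov-Smirnov comparison, and verify that it detects a twofold difference when you halve the reads for some single-copy genes.

6. Preserve copies that depth supports, and annotate. Finish by running BUSCO on one protein isoform per locus, because an acceptable genome score can conceal a redundant gene set.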